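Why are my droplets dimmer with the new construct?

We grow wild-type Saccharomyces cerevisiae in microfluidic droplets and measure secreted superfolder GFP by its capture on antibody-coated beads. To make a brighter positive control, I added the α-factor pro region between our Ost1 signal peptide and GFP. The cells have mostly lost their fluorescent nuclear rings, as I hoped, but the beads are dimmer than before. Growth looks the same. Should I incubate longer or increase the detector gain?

Readings like these arise when protein leaves the endoplasmic reticulum (ER) quickly but is intercepted before reaching the surface. The pro region speeds ER exit through Erv29, so the rings fade. In the Golgi, however, Vps10 sends GFP to the vacuole, and the hybrid suffers more of this loss for reasons still unknown. Neither gain nor time will recover that protein.

The main fix is to return to Ost1 alone. For this GFP, the pro region chiefly rescues ER entry behind the posttranslational α-factor signal peptide. Cotranslational Ost1 needs no such rescue.

1. Fuse Ost1 straight to mature GFP, keeping the signal peptidase site functional and leaving out the pro region, Kex2 site and spacer.
2. Grow single-copy integrants of both designs at your intended expression level, and immunoblot medium and cells. The mechanism rests on one reporter and other labs report mixed results, so verify the ranking independently of your beads.
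3. Check processing by band size or mass spectrometry.
4. Image the cells. A cytosolic glow means failed translocation, whereas GFP within vacuoles outlined by FM 4-64 means diversion. ER rings alone are compatible with good secretion.
5. If you find vacuolar GFP and may alter the strain, delete domain 1 of Vps10. This largely spares hydrolase sorting, but make sure carboxypeptidase Y remains inside the cells.
6. Divide secretion from the altered strain by that from its parent to get F. With synthesis unchanged, the fraction previously lost is about 1 − 1/F, so a doubling would imply that half was being lost.

Choose afresh if your system changes. In Pichia pastoris, hardly any GFP reaches the vacuole and the hybrid works well. With another cargo, even a red fluorescent protein, test Ost1 alone, the hybrid and the complete α-factor leader for both amount and correct cleavage.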